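Skimming, I'd have taken matching beam-break sleep scores to mean that obese and lean mice sleep equally. Brain recordings show that obese mice sleep more. Counting stillness as sleep suits lean animals but misses the difference, possibly because broader bodies interrupt infrared beams with smaller movements.

Then there's Staphylococcus pettenkoferi. Resistant isolates can pass an antibiotic disc test whose cutoff serves the whole genus, probably because this species starts with unusually wide clear zones. Both yardsticks make an unfamiliar group resemble the familiar one.

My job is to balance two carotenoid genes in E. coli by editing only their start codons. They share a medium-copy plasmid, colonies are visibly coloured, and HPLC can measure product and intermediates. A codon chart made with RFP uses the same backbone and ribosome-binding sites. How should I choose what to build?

Again I have a yardstick made elsewhere, with its source's quirks built in. RFP is my lean mouse or typical staphylococcus. Trusting it could scramble my intended ratios and exclude good pairs. I can't foresee which way each codon will move, since that probably depends on mRNA folding and nearby starts.

Start-codon strengths can move severalfold between genes, even for canonical starts, and the ranking can change. I'll therefore randomize both starts to NNN, join the genes by Golden Gate, and sequence the pool. With 4,096 combinations, I'll prescreen by colour, then compare product, intermediates and biomass with the parent. Winners get sequenced, rebuilt and retested.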